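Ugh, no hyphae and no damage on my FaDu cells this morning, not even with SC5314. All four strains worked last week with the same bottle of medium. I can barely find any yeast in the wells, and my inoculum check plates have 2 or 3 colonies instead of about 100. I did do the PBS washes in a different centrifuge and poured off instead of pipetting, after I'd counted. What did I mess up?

You almost certainly poured the yeast away during the washes. Getting 2 or 3 colonies instead of 100 means you lost about 97% after counting, which explains the empty wells and lack of damage. Candida pellets can be loose in PBS, and the other centrifuge may have spun more gently, especially if it was set in rpm rather than g.

Start fresh overnight cultures today, then repeat it this way:

1. Spin at about 3,000 × g for 5 minutes, checking the units on the display.
2. Look for a pellet before removing anything. If the liquid is still cloudy, spin again.
3. Pipette off each wash, leaving 50 to 100 µL behind. Keep the supernatants until you've counted, so you can recover any lost cells.
4. Resuspend thoroughly and count after the final wash, so losses can't affect your dose.
5. Vortex just before diluting and dispensing, since yeast settle quickly, and plate your inoculum check again.
6. Look at the wells after 2 to 3 hours, when SC5314 should have obvious germ tubes.

If recovery is still poor, go back to the original centrifuge, or wash 1 mL of culture in a microfuge tube at about 10,000 × g for a minute. There's no reason to replace the medium or strains, but seed fresh FaDu cells, since today's wells did get some yeast.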